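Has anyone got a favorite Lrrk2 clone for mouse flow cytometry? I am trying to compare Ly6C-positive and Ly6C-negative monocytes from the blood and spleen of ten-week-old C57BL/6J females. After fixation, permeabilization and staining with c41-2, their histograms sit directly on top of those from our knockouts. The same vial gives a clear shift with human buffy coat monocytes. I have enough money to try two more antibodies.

Best answer: Put that money toward JAX 012466 mice. Your likely problem is abundance, which a new clone may not overcome, since cultured mouse macrophages contain roughly a fifth as much LRRK2 as human ones. These BAC transgenics make unmutated mouse Lrrk2 from its own promoter at near-human levels. Stain them beside knockouts and subtract the knockout median for each subset. Validation is limited, so verify separation in spleen first. Label the results as overexpression, and do not take your overlapping histograms as proof that the protein is absent.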